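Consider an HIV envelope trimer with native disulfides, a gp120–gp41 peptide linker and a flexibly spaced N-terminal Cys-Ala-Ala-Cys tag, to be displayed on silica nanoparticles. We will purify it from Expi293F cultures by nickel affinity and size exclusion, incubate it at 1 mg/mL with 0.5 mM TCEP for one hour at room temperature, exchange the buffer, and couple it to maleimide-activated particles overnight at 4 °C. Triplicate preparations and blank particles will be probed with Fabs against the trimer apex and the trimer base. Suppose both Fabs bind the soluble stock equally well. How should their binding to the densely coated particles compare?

The geometry sets the expectation. The gp120 N-terminus lies near the membrane-proximal base, so coupling through your tag should point the base towards the silica and the apex outwards. On a densely coated particle, the surface and neighbouring trimers will obstruct a Fab approaching from below, even with a flexible spacer.

If this failed despite good controls, I would look first at the TCEP step, because neither the untreated stock nor blank particles report on it. Reducing structural disulfides could loosen the apex or create extra thiols that attach trimers in the wrong orientation. Your 0.5 mM is roughly a 35-fold excess over protomer, so some unwanted reduction is possible. However, it would have to affect a large share of trimers to erase the contrast. An exposed tag should react much faster than the mostly protected disulfides of folded, glycosylated Env, and this is a mild treatment without denaturant. The peptide linker also keeps gp120 and gp41 joined. Widespread collapse or aggregation is therefore unlikely, and size exclusion and apex binding on a treated aliquot would confirm that.

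The other step those controls cannot see is the attachment itself, since trimers could adsorb in random orientations. That would need to rival covalent capture to change the result. With accessible tag thiols, excess TCEP removed and a glycan-covered protein surface, I would expect it to contribute only a minority of the coating.

You should see strong apex Fab binding and markedly weaker base Fab binding, each judged against the soluble stock at matched protein amounts. Some base signal will probably remain from tilted trimers, gaps in the coating or residual free protein. That pattern would support intact trimers displayed apex outwards with their bases shielded.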